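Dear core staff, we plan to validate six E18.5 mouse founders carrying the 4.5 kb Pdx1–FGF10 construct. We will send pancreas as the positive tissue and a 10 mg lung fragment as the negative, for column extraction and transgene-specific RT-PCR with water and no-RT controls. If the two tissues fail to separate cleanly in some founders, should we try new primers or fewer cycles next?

Thank you for the outline. Your blank is defined by where a promoter is said to be inactive. Such descriptions cover only the tissues and stages that someone examined, and unlisted populations can be truly positive. Immunologists meet this with CD4, which mouse panels treat as absent from B cells, although many rat spleen B cells carry it.

Your unlisted population is in the lung, so tuning the assay until that band vanished could erase a real result. Early lung expresses a little PDX1, and FGF10 apparently keeps those cells around. The construct produces local expression and malformed lungs in roughly half of founders. Sometimes just one lobe is involved, so fragments may disagree.

Please change the sampling first. Send nontransgenic littermate lung as the negative, and submit founder lung as an expected positive site. Divide each of the five lobes, freezing part for RNA and fixing the rest under the same label. We will assay them separately and use in situ hybridization at several levels to look for small expressing clusters.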